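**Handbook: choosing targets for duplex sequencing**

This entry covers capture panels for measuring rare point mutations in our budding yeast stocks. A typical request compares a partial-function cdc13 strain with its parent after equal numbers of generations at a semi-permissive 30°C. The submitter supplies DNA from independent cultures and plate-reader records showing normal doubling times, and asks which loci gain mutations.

1. Place baseline targets well over 90 kb from either chromosome end. Despite normal doubling times, a small subpopulation can resect more than 70 kb, and its damage-prone single strands can dominate mutation counts. A baseline at 50 kb may already be elevated fourfold.
2. Add targets near 30, 50, 70 and 90 kb. These span the expected decline, which a panel confined to the tip would miss.
3. Divide mutant calls by duplex bases read at each target, then compare with the same target in the parent. Local sequence also affects mutability, so positions must match.
4. Check that depth and assay background permit detection of a severalfold change. Spontaneous mutations may be too rare, in which case use CAN1 insertions and selection.
5. Keep cultures separate in the analysis, because one early mutation can inflate a pooled frequency.
6. Request Ddc1 imaging and a REV3 deletion control. Foci support uncapping, and the excess should depend on Rev3.
7. Remap the boundary for each allele, arm and temperature. Our guide distances derive from a single combination.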